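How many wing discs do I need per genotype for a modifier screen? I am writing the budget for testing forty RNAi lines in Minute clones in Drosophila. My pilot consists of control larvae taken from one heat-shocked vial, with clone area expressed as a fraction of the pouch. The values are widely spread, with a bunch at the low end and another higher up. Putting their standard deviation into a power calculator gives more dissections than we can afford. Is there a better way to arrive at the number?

Two bunches are what you can get when a vial supplies both sons and daughters, because Minute cells cover much less of the pouch in males. Your low group is probably male. Confirm that by repeating the pilot with sexed siblings, especially as the effect has been described by only one laboratory.

With male fraction p and sex means M and F, pooled variance equals the weighted within-sex variance plus p(1 − p)(F − M)². That extra term may be driving your budget. More mixed discs would also leave you open to false hits from lines that skew the sex ratio.

Choose one sex and take its standard deviation, s. For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² discs per group, where d is the smallest coverage change worth finding. Halving s cuts n about fourfold. Allow extra for testing forty lines.

Budget for same-sex controls in every heat shock, and for border apoptosis staining of hits. Coverage can differ without killing differing, as it apparently does between the sexes.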